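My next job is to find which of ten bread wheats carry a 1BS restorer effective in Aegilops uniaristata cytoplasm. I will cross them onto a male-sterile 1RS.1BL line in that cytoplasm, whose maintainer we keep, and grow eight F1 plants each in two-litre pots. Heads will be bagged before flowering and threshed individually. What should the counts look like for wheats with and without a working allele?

Stray pollen is the obvious concern, but bagging before flowering deals with that.

I am less comfortable about inferring the state of one locus from a first-generation hybrid, in which half the genome arrives with it. Whenever so much changes together, a missing trait has several possible explanations, and an inactive allele is only one. Here, good seed set would show that the wheat can restore. Empty heads could mean either a nonrestoring 1BS or a working one that fails to show in that hybrid. My list of carriers would err on the short side.

That does happen with Rf(multi) in Aegilops kotschyi cytoplasm. A few wheats give almost sterile F1s, despite fertile wheat-cytoplasm controls, yet their first backcross plants set a normal 2 seeds or so per spikelet with the same single copy. Genetic background may contribute, but the cause is unknown. For uniaristata I can only suspect the same behaviour, and I shouldn't borrow the number.

I therefore expect sterility from noncarriers, and possibly from some carriers too, and will judge those alleles only after backcrossing. Each sterile F1 will be the female in a cross to the maintainer, which preserves the cytoplasm and leaves the candidate as the only source of intact 1BS. I'll select 1B + 1RS.1BL seedlings by markers and compare their bagged seed set with that of a known single-dose restorer in this cytoplasm. Recovery would reveal a functional allele. Continued sterility would call for more backcrosses and another tester.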